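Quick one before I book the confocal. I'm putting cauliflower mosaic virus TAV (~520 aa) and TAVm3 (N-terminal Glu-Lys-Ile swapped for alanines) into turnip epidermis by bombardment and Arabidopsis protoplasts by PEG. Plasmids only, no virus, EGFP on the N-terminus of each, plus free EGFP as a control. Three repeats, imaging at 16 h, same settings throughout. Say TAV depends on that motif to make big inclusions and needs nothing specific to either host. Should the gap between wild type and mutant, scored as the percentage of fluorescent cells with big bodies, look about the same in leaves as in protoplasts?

The score responds to EGFP concentrated into large bodies, counted only among cells that express it. Differences in the fraction of cells reached by bombardment and PEG therefore largely drop out. If the motif did not matter, both fusions would give similar percentages within each system.

The tag deserves thought because it sits beside the mutated motif. It could block wild-type assembly or help the mutant cluster. To erase the gap, however, it would have to nearly abolish the motif's function or substitute for it. EGFP dimerizes only weakly, making it a poor substitute for TAV self-association, and the same tag is present on both proteins in both hosts. Any modest effect should be shared. Free EGFP will show whether the tag clusters alone, while large wild-type bodies will show that it permits assembly.

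Expression per cell is another consideration, since bombardment and PEG deliver different and variable plasmid doses. This would change the answer if one method left most fluorescent cells below the concentration needed for inclusions. Both normally give strong expression by 16 h, so differences in body size and some shift in the percentages are more likely than loss of the contrast.

Finally, wounded leaf cells and chloroplasts can give bright patches, and cytoplasm squeezed around a vacuole can resemble a body. These are usually easy to distinguish by morphology, a chlorophyll channel and the free-EGFP control, provided that intact cells are scored from unsaturated stacks.

Under the stated assumptions, the gap should have the same direction and broadly similar size in both systems, although the percentages need not match exactly. Wild-type TAV should form large cytoplasmic bodies in most expressing cells, while TAVm3 should rarely do so, appearing diffuse or in small foci. Free EGFP should be diffuse in the cytoplasm and nucleus. The confocal can be booked, with one size cutoff for big bodies applied throughout.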